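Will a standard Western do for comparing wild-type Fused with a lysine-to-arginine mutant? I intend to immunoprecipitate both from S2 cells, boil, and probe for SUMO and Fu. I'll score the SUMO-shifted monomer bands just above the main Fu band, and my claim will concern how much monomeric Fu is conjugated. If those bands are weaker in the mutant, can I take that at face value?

Yes, once you have normalized for recovery. Fu gives false SUMO negatives in its SDS-resistant dimer, where assembly hides the modification, so a claim about that band would require isolating and dissociating it. Both your measurement and your claim concern monomers, on which SUMO is readily detected by ordinary blotting. Run wild type and mutant together, avoid saturated exposures, and divide each shifted-band SUMO signal by the monomeric Fu signal in its lane. Compare across replicates and report the result as SUMO conjugation of monomeric Fu.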